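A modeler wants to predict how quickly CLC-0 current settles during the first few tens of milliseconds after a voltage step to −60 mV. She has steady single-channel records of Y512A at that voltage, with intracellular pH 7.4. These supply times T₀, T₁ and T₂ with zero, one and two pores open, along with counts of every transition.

Zero current arises when both fast gates shut or when the shared slow gate shuts, as it frequently does in Y512A. Fast gating alone gives the opening rate α = openings/(2T₀ + T₁). Slow closures inflate T₀, reducing α and lengthening the predicted relaxation time 1/(α + β), where β = closings/(2T₂ + T₁).

Some last under 200 ms, too brief to recognize reliably. However, fast closures are exponential with τ₀ ≈ 10 ms, so only e⁻⁵, under 1%, outlast 5τ₀. She should therefore fit τ₀ and remove zero-current events beyond roughly 50 ms, with their transitions, before calculating either rate.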